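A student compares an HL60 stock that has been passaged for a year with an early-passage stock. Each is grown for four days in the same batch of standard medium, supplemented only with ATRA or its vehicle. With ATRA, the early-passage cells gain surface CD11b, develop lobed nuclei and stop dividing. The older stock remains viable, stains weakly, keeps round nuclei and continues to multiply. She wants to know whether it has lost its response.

**Question 1. When can weak CD11b staining and round nuclei wrongly suggest that differentiation has failed?**

This can happen when a treatment interferes with the readouts themselves. Continuous exposure to the prenylation inhibitor L-778,123 prevents lobulation and reduces surface CD11b, probably through impaired trafficking, even as granulocytic genes switch on. In that setting, transcripts decide the matter, and removing the drug after a day provides confirmation.

**Question 2. Does anything in her cultures raise that possibility?**

Nothing does. She added only ATRA or vehicle, so no inhibitor is present to separate marker display from maturation. The early-passage cells also show that the ATRA, medium and antibody work. She can take her measurements at face value without RT-qPCR or a washout.

**Question 3. How should she finish the analysis?**

She should gate live single cells and compare each stock's CD11b induction over its own vehicle control, using nuclear shape and growth as support. If the difference repeats, she should conclude that the older stock differentiates poorly in response to ATRA and replace it with an early vial.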